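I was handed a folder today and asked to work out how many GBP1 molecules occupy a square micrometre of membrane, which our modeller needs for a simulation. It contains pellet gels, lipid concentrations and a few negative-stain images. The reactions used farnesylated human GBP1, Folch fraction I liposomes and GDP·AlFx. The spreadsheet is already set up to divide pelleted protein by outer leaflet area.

I can't trust that numerator. With Folch, GBP1 mainly builds free discs and stacks, and those pellet too, which would inflate my density. Extra PS or PI(4,5)P2 won't solve this, since charge doesn't ensure attachment. I'll request a repeat on brain polar lipid extract or Folch with 25% cholesterol, plus a no-liposome control. Support for that choice is thin and labs disagree, so I'll check for increased protein-to-lipid FRET after activation and for fringed vesicles. If polymers remain between the vesicles, I still can't count the whole pellet as bound.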